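If a worm bends just as much when a neuron becomes active, it is tempting to decide that the neuron has nothing to do with posture. But the animal may be undulating more and turning less, leaving the sum unchanged. An overall measure can look quiet while its ingredients change considerably.

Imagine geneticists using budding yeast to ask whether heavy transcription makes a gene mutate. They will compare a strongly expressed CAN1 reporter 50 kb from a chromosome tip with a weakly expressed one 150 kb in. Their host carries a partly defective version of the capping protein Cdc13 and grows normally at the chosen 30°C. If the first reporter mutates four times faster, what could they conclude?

The host's growth, like the worm's bending, is an overall measure. Nothing needs to cancel this time, since a healthy majority is enough to hide cells in which one DNA strand has been chewed back from the tip. The remaining strand mutates readily, and transcription could get the blame.

Such stretches can exceed 70 kb in a normally growing strain. They can raise mutation about fourfold at 50 kb, while sparing genes beyond about 90 kb, so position alone could explain the entire result. The exact reach may vary with the mutant and chromosome. The geneticists should put both versions of the reporter at the same 150 kb site, in separate strains, and compare median rates from at least twelve cultures of each.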